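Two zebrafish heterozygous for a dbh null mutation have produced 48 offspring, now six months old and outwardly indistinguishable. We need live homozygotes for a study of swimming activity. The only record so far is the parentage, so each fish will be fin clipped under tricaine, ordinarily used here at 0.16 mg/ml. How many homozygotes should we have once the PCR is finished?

A fin-clip genotype becomes known only after the fish has been anesthetized. The dose must therefore suit the most sensitive genotype that could be present.

Each offspring is homozygous with probability 1/4, giving 48/4 = 12 expected mutants, with standard deviation √(3 × 48/16) = 3. If a fraction s survives anesthesia, the expected yield is 12s. Adult homozygotes often die after 0.16 mg/ml, which reduces s, but they survive 0.08 mg/ml.

Adjusting as you go fails. The first k fish include no homozygote with probability (3/4)ᵏ, about one third for four fish, and the eventual warning is a dead mutant.

It follows that all 48 need 0.08 mg/ml. For 400 ml, use 0.08 × 400/4 = 8 ml of buffered 4 mg/ml stock and 392 ml of system water. Clip fish singly when they are off balance, unresponsive to a gentle pinch and breathing evenly. Never strengthen the bath, and leave responsive fish unclipped pending veterinary advice. Recover each immediately in fresh system water, checking through the next morning.

The evidence is one laboratory's experience and gives no numerical s. Estimate yours by genotyping the dead as well as the living.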